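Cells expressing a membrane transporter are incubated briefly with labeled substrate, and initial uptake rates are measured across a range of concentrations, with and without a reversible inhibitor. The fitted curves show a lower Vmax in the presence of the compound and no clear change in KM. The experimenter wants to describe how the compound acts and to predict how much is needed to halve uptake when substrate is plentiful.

The prediction follows from where the transporter spends its time.

1. At rest, a carrier such as the serotonin transporter mostly faces outward. Substrate drives it inward, where it accumulates because the return step is slowest. An inhibitor that prefers the inward state therefore gains potency with substrate.

2. Let Kic and Kiu be the apparent inhibition constants at rest and at saturation. Uptake is then v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

3. Divide the uninhibited rate v0 by this expression and define θ = [S]/(KM + [S]). This gives v0/v = 1 + [I]{(1 − θ)/Kic + θ/Kiu}.

4. At half inhibition v0/v = 2, so 1/IC50 = (1 − θ)/Kic + θ/Kiu. IC50 is constant only if the two constants are equal.

5. The fraction of Vmax remaining is f = 1/(1 + [I]/Kiu). KM relative to control is f(1 + [I]/Kic), which equals f + (1 − f)Kiu/Kic.

6. Suppose Kiu is a quarter of Kic and Vmax is halved. KM falls to about 0.6 of control, which is easily lost in the noise of inhibited uptake. Yet step 4 shows IC50 falling about threefold between KM/20 and 5 × KM.

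7. The most useful measurement is therefore IC50 itself. Run full inhibition curves in parallel at KM/20, KM and 5 × KM, with linear uptake and the same preincubation as the saturation assay.

8. Calculate R = IC50(low)/IC50(high) with a confidence interval. Step 4 predicts about 0.2 for competitive, 1 for pure noncompetitive and about 20 for uncompetitive inhibition. Intermediate values suggest mixed binding.

9. Fit both constants and compare step 5 with your KM intervals. If they exclude the prediction, examine equilibration and protocol differences.

Experimental support covers few compounds at one transporter, and other rate-limiting steps or ion gradients may change the outcome. Until step 7 is done, report "apparently noncompetitive."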